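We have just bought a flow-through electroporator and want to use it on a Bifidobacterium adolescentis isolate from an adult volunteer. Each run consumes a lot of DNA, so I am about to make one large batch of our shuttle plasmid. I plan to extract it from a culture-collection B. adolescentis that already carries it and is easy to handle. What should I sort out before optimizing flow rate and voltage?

Change the production host first. However DNA enters, it meets your isolate's restriction enzymes, and sharing a species does not guarantee even partial protection. The collection strain's methylation could make transformation worse than no methylation would. Unless you have a restriction-deficient, normally methylating derivative of your isolate, make the batch in dam⁻ dcm⁻ E. coli. The penalty's frequency is unknown, so you can compare both sources in triplicate, using equal DNA, one cell batch and a no-DNA control. Use the collection strain only if it wins, and then tune the instrument.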